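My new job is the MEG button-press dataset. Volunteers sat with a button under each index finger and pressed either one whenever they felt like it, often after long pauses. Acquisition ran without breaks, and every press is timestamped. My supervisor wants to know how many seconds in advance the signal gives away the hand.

My instinct is to align to presses and find where decoding beats shuffled labels. But that discards lookalike states that led nowhere, so the onset might only measure how slowly activity relaxes.

Instead I'll take past-only windows regularly across all pauses, label them left, right or nothing within several horizons, and test whether MEG lowers held-out log loss at natural frequencies, scoring hand and timing separately. Any aligned curve must beat simulated matching dynamics with randomly gated presses. This approach has only modeling support, so I'll recheck forecasts on untouched sessions.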